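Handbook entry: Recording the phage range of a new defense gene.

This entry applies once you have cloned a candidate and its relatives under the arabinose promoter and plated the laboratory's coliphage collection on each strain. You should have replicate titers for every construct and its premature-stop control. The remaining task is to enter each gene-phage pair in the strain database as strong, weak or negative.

A plaque appears whenever successive infections release enough progeny to clear a visible spot. A fivefold yield reduction could leave counts unchanged, however often you plate, yet compound to 125-fold over three cycles.

1. Test every pair in liquid before classifying it, especially apparent negatives, because plating can understate protection.
2. Match exponential-phase density and induction, and confirm equal growth, because slow growth can itself lower yield.
3. Add 0.001 to 0.01 phage per cell to allow several cycles. Dose cell-free medium identically to measure input.
4. Shake for about three hours. Use a pilot to find when controls have amplified at least a hundredfold without plateauing, since inhibited phage can later catch up.
5. Remove cells and titer on one defense-free strain, so defense cannot act twice.
6. Calculate R = final titer / input titer and protection = log10(R control / R defense). Report the mean and uncertainty from at least three biological replicates. Compare within each phage, because cycle times differ.
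7. Record both assays, since evidence for stronger, more reproducible liquid results comes from one abortive-infection family. Enter "no defense detected" only when both are negative.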